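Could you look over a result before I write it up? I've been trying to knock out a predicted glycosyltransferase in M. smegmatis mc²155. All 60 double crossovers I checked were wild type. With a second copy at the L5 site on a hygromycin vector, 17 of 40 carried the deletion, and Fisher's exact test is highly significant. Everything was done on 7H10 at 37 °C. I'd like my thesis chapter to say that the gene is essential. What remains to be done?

You still need to find out whether those deletion strains can lose the L5 copy. Your statistics show that it improves recovery, which could also happen if the null grows well but tolerates sucrose poorly.

Choose a clone with a confirmed native deletion. Electroporate one aliquot with an empty kanamycin-marked L5 vector and another with the same mass of that vector containing your gene. Plate on 7H10 with kanamycin only, at 37 °C, and keep the plates for late colonies. Patch for hygromycin sensitivity, setting aside double resistants as probable gene carriers. Check candidate nulls by PCR and Southern blot, then calculate confirmed replacements per microgram for both vectors.

Roughly equal numbers mean that the gene is dispensable and you have your knockout. Replacements with the gene-bearing vector alone justify calling it essential under these conditions. Very scarce nulls need sequencing for suppressors. If neither construct replaces the resident, move to regulated depletion.

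For now, give your counts and write, "We obtained the deletion only in a merodiploid. Whether growth requires the gene awaits removal or depletion of the remaining copy."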